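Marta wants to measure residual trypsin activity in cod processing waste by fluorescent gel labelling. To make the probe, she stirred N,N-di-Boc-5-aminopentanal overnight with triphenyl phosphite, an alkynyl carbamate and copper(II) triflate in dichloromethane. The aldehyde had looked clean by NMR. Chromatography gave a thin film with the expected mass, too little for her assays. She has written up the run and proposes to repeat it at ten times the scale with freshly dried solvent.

A larger run would mostly consume more aldehyde. This substrate typically returns 5% or less even when pure, possibly because the Lewis acid takes off a Boc group. Switching to phthalimide is unattractive too, as hydrazine can cleave the phosphonate esters.

Marta should keep her condensation conditions and substitute 5-azidopentanal, for which about 60–70% is a reasonable expectation. Precedent is sparse, so a small trial comes first.

She can obtain the azido alcohol from 5-bromopentan-1-ol and sodium azide in water (18 hours, 80 °C). Its ether extract must be washed clear of azide salts before contact with copper, acid or dichloromethane. Because of the explosion risk, she should use a shield, limit the scale and avoid all distillation. Dess-Martin oxidation in dichloromethane (4 hours, 0 °C to ambient) supplies the aldehyde.

After a 16-hour condensation without added reductants, roughly 72 hours with polymer-supported triphenylphosphine in wet THF at ambient temperature releases the amine. She should filter, confirm azide loss by infrared, and establish by NMR and mass spectrometry that the tag and both esters remain.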